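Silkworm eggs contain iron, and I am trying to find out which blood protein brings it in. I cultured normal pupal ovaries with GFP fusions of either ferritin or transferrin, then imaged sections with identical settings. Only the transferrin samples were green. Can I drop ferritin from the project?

Best answer: Keep it for now. A few tags on a cage holding thousands of iron atoms give roughly a thousandth of transferrin's label per atom, and GFP might impede entry. Make ovaries iron-starved without disrupting vesicle traffic, and validate a starvation marker that reverses when iron returns. Then supply hemolymph from iron-fed or iron-deprived donors, alongside medium alone. Suspect ferritin if recovery requires iron-fed donors, survives transferrin removal, and is not reproduced by free iron. This evidence would be indirect and would not establish uptake by normal ovaries.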